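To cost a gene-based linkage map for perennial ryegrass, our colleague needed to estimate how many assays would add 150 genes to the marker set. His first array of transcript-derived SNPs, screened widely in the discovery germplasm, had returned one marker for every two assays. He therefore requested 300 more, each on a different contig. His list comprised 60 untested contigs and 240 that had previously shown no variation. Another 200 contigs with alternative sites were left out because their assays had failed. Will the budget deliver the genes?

It will probably fall short, because the first array's yield does not apply to most of his list. When one predicted SNP proves monomorphic, others on that contig become less credible, since they may rest on the same faulty reads or rare haplotype. Allow about two-thirds of the usual yield, which here is one marker per three assays. Failed contigs should keep roughly the usual yield, because a new site can escape an intron or variant beneath the old oligos.

Forecast the total by multiplying each group's assay count by its expected yield and adding the products. His list gives 60 × 1/2 + 240 × 1/3, or about 110 genes.

He should instead order the 60 untested contigs, all 200 failed contigs with new oligo positions, and just 40 monomorphic contigs. The same money then buys an expected 260 × 1/2 + 40 × 1/3, or about 143 genes. Another 20 assays on monomorphic contigs would bring the expectation to 150, with no safety margin.

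These multipliers have limited support. A pilot covering all three groups would let him check them before committing the budget.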